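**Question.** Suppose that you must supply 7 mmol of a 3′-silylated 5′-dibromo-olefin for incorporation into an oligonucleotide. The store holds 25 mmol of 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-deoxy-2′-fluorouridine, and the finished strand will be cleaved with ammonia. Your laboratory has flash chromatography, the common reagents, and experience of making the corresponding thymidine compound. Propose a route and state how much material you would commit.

**Model answer.** The tempting route copies one from a near analogue, including its decision about what to leave unprotected. That decision is only safe while exposed groups stay clear of each reactive intermediate, and a single substituent can alter the distances between them.

Here fluorine favours a C3′-endo sugar, which has been proposed to bring the uracil and the 5′-aldehyde into reaction. Whatever the true mechanism, simply detritylating, oxidizing and olefinating would turn most of the stock into an unproductive polar substance.

N3 must therefore be benzoylated before the 5′-hydroxyl is released. I would use benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours, then detritylate with 3% trichloroacetic acid and triethylsilane. The purified alcohol should lack an imide NH and show a benzoyl carbonyl near 168–170 ppm.

I would oxidize it with IBX (2.5 equivalents) in acetonitrile for two hours at 85 °C, behind a shield, and add the dried crude aldehyde to premixed CBr₄ (2 equivalents) and PPh₃ (4 equivalents). These two steps give about 50–55%, and the whole route about 35%. After a 1 mmol pilot, I would commit at least 20 mmol, leaving the benzoyl for the final ammonia treatment to remove.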